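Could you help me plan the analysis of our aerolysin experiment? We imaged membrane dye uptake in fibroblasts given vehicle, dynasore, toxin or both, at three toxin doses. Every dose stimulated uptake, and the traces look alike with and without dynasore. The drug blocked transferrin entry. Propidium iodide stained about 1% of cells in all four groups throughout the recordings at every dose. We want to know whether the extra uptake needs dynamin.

Take the negative result at face value. Failed inhibition can mislead when drug and toxin together injure cells, but your combination stayed as intact as vehicle during uptake, so that explanation does not apply.

Go ahead with the usual analysis. Scale each trace to its start, divide by the matching toxin-free control, and compare areas under the curves within each experiment. If they agree, report that active dynasore did not reduce stimulated uptake across these doses. That points toward dynamin independence, which you can confirm as usual with unrelated perturbations, such as dynamin knockdown.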